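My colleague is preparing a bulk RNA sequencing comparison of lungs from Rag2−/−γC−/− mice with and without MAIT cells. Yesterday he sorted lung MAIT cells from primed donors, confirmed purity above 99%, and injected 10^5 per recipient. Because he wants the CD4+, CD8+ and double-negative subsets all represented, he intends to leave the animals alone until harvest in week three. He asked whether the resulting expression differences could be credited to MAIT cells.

As planned, they could not. The few conventional T cells that pass a good sort can grow to around one T cell in ten, and bulk sequencing cannot separate their effects from those of MAIT cells.

He still has time to fix this. On day 2, and once more on day 5 or 6, both groups should receive intraperitoneal anti-CD4 and anti-CD8 at 0.1 mg each. Dosing must end there, and the harvest date can stand.

His wish to keep every subset is no reason to withhold these antibodies. Although many MAIT cells display CD4 or CD8, the population established after this short course contains both kinds, alongside double-negative cells, in approximately normal proportions. Overall MAIT frequency barely moves, while conventional T cells fall below detection. Surface phenotype at dosing is a poor guide to what remains after expansion.

Nobody knows why, and modest shifts remain possible. I would check lung MAIT counts, subsets and tetramer-negative T cells by flow against a few untreated recipients, excluding masking by residual antibody if either coreceptor seems absent.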